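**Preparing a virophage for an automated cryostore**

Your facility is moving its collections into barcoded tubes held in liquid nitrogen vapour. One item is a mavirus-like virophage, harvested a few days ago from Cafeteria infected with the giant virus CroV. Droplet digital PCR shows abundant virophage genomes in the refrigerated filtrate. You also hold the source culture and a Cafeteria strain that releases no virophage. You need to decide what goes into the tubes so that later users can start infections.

Fill the tubes with cloned cells that carry the virophage in their genomes. Free particles reportedly lose their infectivity when frozen, and digital PCR would miss the loss because it also counts DNA from dead particles. The source culture is a poor substitute, since it can release a different virophage mixture at each induction.

**To deposit**

1. Pass the filtrate through 0.22 µm filters twice, since one pass leaves CroV. Hold it at 4 °C and use it within two weeks.
2. Add several doses to the strain that releases no virophage. Leave out CroV, which would kill the cells you need.
3. For one week, transfer 1 ml into 20 ml of fresh medium every second day.
4. Assay washed cells for virophage polymerase B and a host reference gene. Avoid integrase, which inactive remnants also contain. Divide the polymerase B concentration by the host genome concentration.
5. Select cultures at 0.1–0.3 copies per genome, where most carriers should have one copy.
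6. Seed several 96-well plates at 0.3 cells per 200 µl well. Screen after a week, expecting a few positives per plate.
7. Freeze positive clones and unmodified host by a tested protocol. Keep CroV at 4 °C and renew it every few months.

**To withdraw**

1. Expand a thawed clone and infect about 7 × 10⁵ cells/ml with CroV at a multiplicity of infection (MOI) of 0.01–0.1.
2. Once at least 90% have died, filter twice and count DNase-resistant genomes. These can overstate infectious particles five- to tenfold.
3. Amplify the usually small yield once in unmodified host, with CroV at MOI 0.1 and virophage at 0.01 or less, since more can inhibit CroV. Harvest likewise, refrigerate, and use within two weeks.

Before accepting the deposit, test a vial in replicate inductions beside CroV-infected unmodified host, confirm CroV dependence, and sequence the product. Freezing damage is thinly documented and recovery after years is unverified, so compare thawed with refrigerated filtrate and retest stored cells periodically.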